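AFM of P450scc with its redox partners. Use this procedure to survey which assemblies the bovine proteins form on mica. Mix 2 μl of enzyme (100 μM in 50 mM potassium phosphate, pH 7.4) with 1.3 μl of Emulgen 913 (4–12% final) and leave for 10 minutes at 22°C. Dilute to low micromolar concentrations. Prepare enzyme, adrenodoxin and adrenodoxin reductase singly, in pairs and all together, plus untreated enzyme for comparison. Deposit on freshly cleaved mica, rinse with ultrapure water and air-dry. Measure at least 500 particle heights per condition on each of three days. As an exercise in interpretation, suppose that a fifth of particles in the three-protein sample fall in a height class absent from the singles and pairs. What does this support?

If this survey misled you despite clean controls, the cause would probably be a step whose effects heights cannot reveal. The detergent treatment is one candidate, since an inactive monomer could look just like a native one. However, Emulgen 913 is a nonionic detergent of the kind routinely used to solubilise P450s, and the concentrated exposure is brief. To explain your result, damaged enzyme would have to form a distinct, abundant species only when both partners were present. Damage would more likely give broad aggregation in the singles and pairs too. I think this explanation is unlikely, though a reduced CO spectrum and turnover assay would be worthwhile before calling the enzyme functional.

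The other candidate is deposition. Adsorption, rinsing and drying can flatten proteins, lose weak complexes or bring neighbours together. Yet the pairs undergo the same handling, and chance overlap would need a crowded surface to account for a fifth of the particles. Provided particles are well separated, with comparable coverage and residual detergent across the treated samples, neither overlap nor detergent debris explains a class unique to the full mixture. Selective retention and the water rinse, which strengthens electrostatic contacts, could readily alter its abundance, however.

Your result would therefore support an assembly that requires all three proteins, most simply a ternary complex of P450scc, adrenodoxin and adrenodoxin reductase, especially if it is taller than the binary classes and recurs on all three days. Report it as about 20% of the particles retained on mica under these conditions. Height alone does not establish 1:1:1 stoichiometry, the fraction present in solution, or whether electrons pass through this complex rather than by adrenodoxin shuttling. For a survey of assemblies on mica, the ternary interpretation is a sound one.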